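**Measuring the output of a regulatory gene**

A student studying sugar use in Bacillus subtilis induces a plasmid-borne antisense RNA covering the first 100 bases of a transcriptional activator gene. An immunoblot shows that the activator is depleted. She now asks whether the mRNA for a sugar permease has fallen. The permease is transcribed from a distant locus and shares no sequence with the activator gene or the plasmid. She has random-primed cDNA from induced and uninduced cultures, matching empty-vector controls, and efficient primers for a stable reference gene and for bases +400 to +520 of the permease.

A hasty result taken from raw Ct values would confuse differences in cDNA input with regulation. Normalization solves that, and her existing primers are suitable.

Primer position needs special care when an antisense RNA pairs with the message being measured. Signal can then disappear at the paired site while downstream RNA persists, so the main assay should have one primer inside the targeted region and one beyond it. Evidence for this local loss is limited and mixed, and anyone measuring a direct target should check by comparing both positions.

Here, however, the antisense pairs with the activator's message. The permease mRNA is a separate molecule with no binding site, so there is no boundary to span, and the plasmid supplies no template for its primers.

She should proceed as usual. For each culture, subtract the reference Ct from the permease Ct. Subtract the uninduced difference from the induced difference to obtain ΔΔCt, and report 2^(−ΔΔCt) across biological replicates. Provided inducer has no effect in the empty-vector controls, a value reproducibly below one means that permease mRNA has fallen.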